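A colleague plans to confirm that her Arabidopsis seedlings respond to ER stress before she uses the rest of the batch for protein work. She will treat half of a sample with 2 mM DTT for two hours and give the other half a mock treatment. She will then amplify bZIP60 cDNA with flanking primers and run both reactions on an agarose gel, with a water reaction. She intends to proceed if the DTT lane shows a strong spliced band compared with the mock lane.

The plan is sound as written. There is a known background in bZIP60 RT-PCR with flanking primers: on a fluorescence capillary instrument, a faint peak appears at the spliced position even from genomic DNA or IRE1 double mutants. That matters when someone wants to interpret a trace amount of product, for example to claim that untreated plants have some IRE1 activity. Such a claim needs genomic DNA replicates and a detection threshold from the same run.

She is asking only whether DTT produces strong induction over mock. A faint background cannot account for a strong band that appears with treatment, and an ordinary gel shows that difference well. Genomic DNA replicates and subtraction would not alter her decision about the batch.

She should use equal amounts of RNA, run the gel long enough to separate the two forms, and load the treated and mock reactions side by side. If the DTT lane has the strong spliced band and the water lane is empty, she should record the seedlings as responsive and start the protein work.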